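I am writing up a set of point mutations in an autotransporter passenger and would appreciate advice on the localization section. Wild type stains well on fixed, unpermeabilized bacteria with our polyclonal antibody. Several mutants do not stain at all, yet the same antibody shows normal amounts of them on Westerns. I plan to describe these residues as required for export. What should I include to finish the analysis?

Those normal bands show only that your antibody recognizes the mutants once unfolded. An exported, functional passenger can lose all polyclonal staining through one substitution, seemingly because its new shape conceals the accessible epitopes. This is sparsely documented, but your claim requires excluding it.

Begin with protease accessibility. Expose live cells at 10^9/mL to proteinase K at 20 µg/mL and 37°C, for an interval that clears wild-type passenger without touching a protease-sensitive periplasmic control. Quench, then compare treated and untreated samples on your usual Western. A vanishing band places the passenger outside.

Next, tag wild type and mutants with triple FLAG away from the changes, check that expression holds, and co-stain with untagged and export-defective controls. If the passenger is normally released, also blot filtered, precipitated medium for correctly cleaved product, checking for lysis.

Any of these can demonstrate export, though two are better. Reserve "required for export" for residues whose mutants fail them all and become digestible after permeabilization. Describe mixed outcomes as unresolved.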